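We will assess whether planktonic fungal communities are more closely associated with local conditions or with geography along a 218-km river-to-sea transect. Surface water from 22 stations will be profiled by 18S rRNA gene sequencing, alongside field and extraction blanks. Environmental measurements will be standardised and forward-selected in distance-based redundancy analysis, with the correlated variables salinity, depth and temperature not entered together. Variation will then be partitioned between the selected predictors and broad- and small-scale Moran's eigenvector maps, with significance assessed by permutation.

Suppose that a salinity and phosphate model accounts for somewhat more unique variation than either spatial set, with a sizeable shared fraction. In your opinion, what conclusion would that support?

Let's draw overlapping circles for environment and space. The environment-only piece is somewhat larger than either space-only piece, and the overlap is sizeable. That is a natural pattern for a river running into the sea, because salinity itself changes with position.

Now, would we get another ranking if we had entered temperature or depth instead of salinity? For that to happen, the substitute would have to capture a noticeably different part of the community variation. Strongly correlated variables mostly carry the same information, so swapping them should shift the fractions only modestly. Salinity is also a biologically sensible choice across this gradient, and leaving out its correlates is more likely to understate the environmental contribution than inflate it. We can rerun with each substitute to see whether a narrow lead survives, but the main limitation is that salinity stands for the whole correlated gradient.

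Then we look at the overlap. It could reflect environmental sorting along the estuary, or the transport and mixing of river and marine fungi, and partitioning cannot separate those. With 22 stations, the adjusted fractions are also fairly imprecise. Permutation tests tell us whether each unique fraction exceeds chance, without testing whether one exceeds another. That keeps us at "somewhat more", and beating each spatial set separately needn't mean beating both combined.

So, assuming the unique environmental fraction is significant, we can conclude that fungal composition is somewhat more closely associated with measured local conditions, represented by salinity and phosphate, than with either broad- or small-scale spatial structure, while a sizeable part is spatially structured environmental variation that cannot be assigned to either. We would report the unique, shared and unexplained fractions, and describe the result as consistent with environmental filtering, without claiming that salinity is the cause or that dispersal is unimportant.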